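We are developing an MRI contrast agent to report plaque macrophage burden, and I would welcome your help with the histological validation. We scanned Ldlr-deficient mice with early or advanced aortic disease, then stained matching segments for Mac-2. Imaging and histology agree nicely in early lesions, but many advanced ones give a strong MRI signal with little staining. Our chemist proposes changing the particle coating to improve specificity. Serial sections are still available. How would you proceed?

Your reference stain could be producing the mismatch, so test it before changing the coating. As lesions mature, a growing proportion of their macrophages lack galectin-3, the protein that Mac-2 antibodies recognise. In late disease this can be most of them, and an accurate agent would then appear nonspecific.

First, label the serial sections for CD68, galectin-3 and nuclei, using three to five per mouse and covering each plaque completely. Replot MRI signal against CD68 content.

Next, work out the number of cells bearing both markers divided by the number bearing CD68. Keep this as a separate phenotype readout for each mouse, and compare early with advanced disease. Measure it yourself, since existing estimates are sparse and may not transfer to your strain or vessel.

Finally, examine smooth muscle actin overlap, as some CD68-positive cells derive from smooth muscle. Proving their origin would take lineage tracing.

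If the fraction falls and agreement returns with CD68, Mac-2 was undercounting. If strong MRI signal persists where CD68 is scarce, your chemist has good reason to investigate specificity.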